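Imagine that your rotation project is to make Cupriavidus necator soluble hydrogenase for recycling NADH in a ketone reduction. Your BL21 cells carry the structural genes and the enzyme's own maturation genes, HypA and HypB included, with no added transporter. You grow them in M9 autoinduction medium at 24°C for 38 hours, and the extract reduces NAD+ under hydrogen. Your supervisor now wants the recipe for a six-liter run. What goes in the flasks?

The activity you measure comes only from enzyme that received nickel, and that takes remarkably little metal. Divide yield by mass: 20 mg/L of a 200 kDa complex holds 0.1 µM. That is a floor, because BL21 imports nickel badly.

So why not pour in plenty? For your system, 1 µM is enough, and 25–100 µM buys nothing or does harm. Extra nickel partly rescues cells lacking HypA and HypB, but you have both. Nor will it match the permease HoxN1, which can double or triple activity.

Now, the same bacterium's regulatory hydrogenase, induced with IPTG, can keep gaining up to 100 µM even with a permease. Nobody knows why. The evidence is thin and labs get different answers, so check your own cells.

Set up triplicate flasks at 0, 0.3, 1, 5, 25, 100 and 500 µM nickel chloride. Record growth, harvest together, lyse under argon and measure activity per milligram. The smallest dose that gives full activity goes into your six liters.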